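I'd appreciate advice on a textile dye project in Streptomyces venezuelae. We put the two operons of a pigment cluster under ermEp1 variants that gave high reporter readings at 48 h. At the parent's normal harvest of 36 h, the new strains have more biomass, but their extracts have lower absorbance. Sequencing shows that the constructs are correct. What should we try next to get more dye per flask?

First, let the cultures run longer. Swapping in these promoters can make production start later and last days longer, so your strains may have been harvested while still climbing. A high reporter reading at 48 h says little about early growth. A lag of half a day is plausible, but the evidence comes from a different system, and you need your own estimate.

Grow the parent and each new strain in triplicate. Record pigment and dry biomass every 12 h for at least four days, with extra points between 12 and 30 h. Keep going while pigment rises. Bracket onset between the last sample without pigment and the first with it, then compare yields at each strain's own optimum.

In parallel, follow native and replacement promoter reporters in the same host and medium. Subtract the promoterless reading and divide by dry biomass, then confirm cluster expression by measuring RNA. Read timing, strength and operon balance as three separate results. If final yields remain low, try pairing one strong promoter with one near native strength, including single replacements as controls.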